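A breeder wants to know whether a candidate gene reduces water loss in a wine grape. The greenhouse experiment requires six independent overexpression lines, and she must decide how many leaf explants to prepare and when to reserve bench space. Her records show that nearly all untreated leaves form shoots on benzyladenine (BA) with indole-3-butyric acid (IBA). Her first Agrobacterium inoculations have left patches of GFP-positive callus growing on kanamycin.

Neither record supports a schedule yet. A medium that regenerates ordinary leaves freely may yield no shoots from infected cells under selection, and multiplying the explants would then only multiply the callus.

She should first compare media on inoculated, selected leaves, changing the kind of auxin as well as the amount. Extra IBA may achieve nothing where indole-3-acetic acid (IAA) works. Each auxin is tested at 0.1–0.5 mg/L in increments of 0.1, against BA at 1.5–3.0 mg/L in increments of 0.5. If leaves are scarce, she can concentrate on 2.5 mg/L BA with 0.4 mg/L IAA, adjacent doses and a small original-medium control. That optimum is tentative and needs checking in her cultivar. Explants stay on their assigned hormones from preculture until shoots form.

The winning medium gives the most independent fluorescent shoots per inoculated explant. Her budget, however, must use rooted, molecularly confirmed plants, because most buds may be lost. Even at an optimistic 2%, six lines require 6/0.02 = 300 explants on average. She should prepare considerably more and book the greenhouse once shoots are rooting.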